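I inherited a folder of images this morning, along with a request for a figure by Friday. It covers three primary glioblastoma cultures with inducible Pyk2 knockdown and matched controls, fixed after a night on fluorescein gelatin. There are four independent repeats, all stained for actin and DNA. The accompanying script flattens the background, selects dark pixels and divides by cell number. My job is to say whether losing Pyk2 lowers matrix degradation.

A quick run could tell me that knockdown increases degradation when it really reduces it. Glioblastoma cells depleted of Pyk2 can tug, fold and rip the film, even if it holds up under controls, and the script would credit bare glass to proteases. Real digestion may cover only a fraction of a percent of the field per cell, so one modest rip could rival a whole field's signal.

My first and most important task is therefore to look at raw gelatin next to actin, in every culture and condition, before any flattening.

Next I'll write down my rules and have the labels hidden. Dots or patches with no bright margin, often near actin puncta, will count as digestion. I'll suspect a tear wherever a clean edge meets bright, crumpled film, particularly beside heavy stress fibers. I won't assume that a gap outside a cell is a digestion trail.

I'll trace tears and folds and withhold them from both the background estimate and the degradation mask. A size limit won't do, because digested spots run together.

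Only then will I fix one threshold, using intact film and unmistakable digestion. Each coverslip's value will be degraded area in scorable regions divided by nuclei in those same regions. I'll also count the percentage of cells with invadopodia, meaning actin puncta over degraded spots, since area can change severalfold while that percentage stays put.

Masking might discard the most affected cells. I'll list torn area and the fraction of cells lost per condition, and compare masked and unmasked results across the four repeats. Where I can't tell the two kinds of gap apart, I'll write "unquantifiable."

The evidence for tearing is qualitative, and my rules are only reasoned precautions. For doubtful gaps, I'll request a GM6001 repeat, which should remove most digestion and spare tears, plus cortactin or Tks5 staining to confirm invadopodia. If ripping dominates, I'll pilot shorter incubation or stronger crosslinking in all groups. If no group has folds or tears, ordinary thresholding will do.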